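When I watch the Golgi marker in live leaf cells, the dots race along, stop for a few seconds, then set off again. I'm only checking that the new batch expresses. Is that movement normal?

Yes, that's normal. Plant Golgi stacks are carried along actin by myosin, closely associated with the ER, and they typically alternate between pauses and runs of up to a few micrometres per second. Seeing that stop-and-go movement is a good sign that the cells are healthy.

Your new batch is expressing, so go ahead and use it. If you want a picture for your records, focus just under the outer surface of an epidermal cell and use a fast scan without frame averaging, so the dots don't smear.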